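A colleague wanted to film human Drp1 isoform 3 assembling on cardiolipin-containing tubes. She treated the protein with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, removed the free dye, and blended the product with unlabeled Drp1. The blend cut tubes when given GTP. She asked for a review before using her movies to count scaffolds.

The cutting may come entirely from unlabeled protein, because this Alexa treatment virtually eliminates lipid-stimulated GTPase activity. Her movies could therefore undercount working scaffolds. She should first confirm that her probe, unmixed, binds tubes and hydrolyzes GTP faster with cardiolipin liposomes than without, running wild type alongside.

One workable replacement is C-terminal monomeric EGFP-tagged Drp1, blended equally with unlabeled protein, though GFP harms either end and groups dispute which is preferable. BODIPY-FL iodoacetamide can retain stimulation but may promote aggregation. Experience varies between labs, so she should check any replacement herself.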